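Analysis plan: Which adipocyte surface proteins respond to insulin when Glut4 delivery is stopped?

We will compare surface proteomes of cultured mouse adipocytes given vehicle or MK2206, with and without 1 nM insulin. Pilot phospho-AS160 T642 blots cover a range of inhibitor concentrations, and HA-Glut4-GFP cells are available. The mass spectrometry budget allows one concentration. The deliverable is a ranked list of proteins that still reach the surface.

The ranking depends on the concentration, which we will fix by imaging Glut4. Appreciable T642 phosphorylation can outlast translocation, so dosing to erase it could remove real candidates through off-target effects. Because published experience is inconsistent, we will check this relationship against our pilot blots.

Reporter cells starved for two hours will receive vehicle or 0.01–10 µM inhibitor in half-log increments for 60 minutes, followed by 30 minutes with or without insulin. We will score background-corrected surface HA/GFP in roughly 50 unpermeabilized cells per condition across three experiments. We will adopt the lowest concentration whose insulin-minus-basal difference is at most 10% of vehicle's, probably near 1 µM.

Proteomics will proceed only if resistant Akt2-W80A, at near-endogenous abundance, reinstates the insulin dose-response there and leaves drug-free responses unchanged.

Insulin-responsive proteins will then be ranked by the fraction of their response retained. Hits will need their own titrations before being called Akt-independent, since stopping Glut4 does not silence every Akt output.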